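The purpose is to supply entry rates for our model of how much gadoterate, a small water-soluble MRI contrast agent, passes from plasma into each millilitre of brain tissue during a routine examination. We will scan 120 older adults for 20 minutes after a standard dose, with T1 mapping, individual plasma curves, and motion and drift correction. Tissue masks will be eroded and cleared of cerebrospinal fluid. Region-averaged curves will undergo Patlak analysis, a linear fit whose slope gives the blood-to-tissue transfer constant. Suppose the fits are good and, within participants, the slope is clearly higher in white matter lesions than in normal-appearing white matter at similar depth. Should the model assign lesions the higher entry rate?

The Patlak slope measures agent transferred per unit time, tissue volume and plasma concentration. When leakage is this slow, blood flow far exceeds transfer, so the slope approximates permeability multiplied by vessel surface area per millilitre. A higher value could mean leakier walls or more wall. That ambiguity would matter for a claim about barrier damage, but either cause delivers more gadoterate to each millilitre, which is the quantity the model needs.

Lesions also contain more water and have a longer native T1, so equal concentrations can produce unequal enhancement. T1 mapping accounts for this. Different plasma volumes mainly affect the intercept. Limited water exchange across vessel walls can shift a little vascular signal into the slope, but white matter holds little blood, and much of that bias is shared by both regions, making it an unlikely source of a clear difference.

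A slow rise could also come from scanner drift, movement or enhancing cerebrospinal fluid near the ventricles. The corrections, eroded masks and comparison at similar depth address these. Any scaling error in a participant's plasma curve affects both slopes together and preserves their order.

Return of agent to plasma could flatten the slope and conceal entry. With an illustrative transfer constant of 0.0005 per minute and an extracellular fraction of 0.2, however, the equilibration time is 400 minutes. Over 20 minutes the resulting underestimate is only a few percent, so a larger extracellular space in lesions could not create much contrast by retaining agent longer. The scan also covers roughly the period being modelled.

Yes, the model should assign lesions the higher entry rate, using the measured regional transfer constants with the plasma concentration curve. Given good fits and a clear difference within participants, that reading can be held with good confidence, and the work can go ahead as planned.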